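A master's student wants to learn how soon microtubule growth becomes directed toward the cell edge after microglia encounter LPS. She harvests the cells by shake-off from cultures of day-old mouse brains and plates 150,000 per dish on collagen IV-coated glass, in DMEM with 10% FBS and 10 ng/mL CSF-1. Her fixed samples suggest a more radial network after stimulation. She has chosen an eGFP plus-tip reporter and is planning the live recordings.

Question 1. The usual first choice would be mRNA, or a microglia-evolved AAV left for five to seven days. What does that choice overlook?

Answer. It overlooks how readily serum-cultured neonatal mouse microglia take up standard AAV-DJ. A single-stranded CBh vector is ready for imaging in two days, letting her finish within four days of plating.

Question 2. Her stock contains 1.5 × 10^12 genomes/mL. How much should she add, and what should she see?

Answer. At an MOI of 5 × 10^4, she needs 150,000 × 50,000 ÷ (1.5 × 10^12) mL, or 5 µL. Two days later, cells should be evenly and softly fluorescent, with comets she can follow in five-minute movies. Dimness alone does not justify more virus.

Question 3. What must she verify before timing the response?

Answer. Since other laboratories report variable success, she should pilot the dose threefold up and down, counting labeled cells and checking comets. She should also confirm by qPCR that, as expected, LPS raises Nos2, Ptgs2 and Il1b above untreated levels while virus alone does not.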